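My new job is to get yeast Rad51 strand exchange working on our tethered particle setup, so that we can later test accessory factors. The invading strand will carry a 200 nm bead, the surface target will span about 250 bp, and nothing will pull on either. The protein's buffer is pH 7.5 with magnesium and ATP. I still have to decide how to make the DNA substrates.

Before ordering primers, I should picture the first moment of the reaction. A filament has to gain a hold on a small, tethered molecule during a brief contact. If that molecule is closed from end to end, a capable enzyme may have little to show, probably because it can't readily start.

I know this is a problem for E. coli RecA in the same assay. Short blunt duplexes almost never react at pH 7.5, and only about one encounter in twenty holds at pH 6.5. Rad51 does similar chemistry, so I suspect a plain PCR product could make it look inactive, and I might wrongly decide that an accessory factor is essential. That is only a suspicion, and I can't assume the pH effect carries over either.

I'll borrow the design that lifts RecA to about 10–20% stable tethers with little background: an anchored strand complementary to the whole invader, with 35–40 nucleotides left single-stranded at both ends. For me that means 250 nucleotides anchored and 176 annealed across the middle, gel-purified as a hybrid.

The pilot will compare this with the blunt duplex, with and without Rad51. If the ends matter, the tailed version should give more protein-dependent tethers. Before adopting it, I'll put the bead on the outgoing strand and check for release, since annealing to a tail could also hold a bead.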